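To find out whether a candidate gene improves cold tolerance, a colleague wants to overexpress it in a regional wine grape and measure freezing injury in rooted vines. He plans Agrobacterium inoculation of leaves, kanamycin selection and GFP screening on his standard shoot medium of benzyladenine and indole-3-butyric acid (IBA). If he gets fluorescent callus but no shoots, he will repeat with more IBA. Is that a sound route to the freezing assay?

His fallback should be a different auxin. In Podarok Magaracha grapevine, benzyladenine and IBA regenerate untransformed leaves well but give only marker-positive callus, with no transgenic plants, after inoculation and kanamycin selection. Adding IBA doesn't help there, while substituting about 0.4 mg/L indole-3-acetic acid (IAA) brings occasional transgenic shoots. Changing only the dose could leave him without vines to freeze.

Should his callus stall, he should put half of one inoculated batch on the standard medium and half on that medium with 0.4 mg/L IAA instead of IBA. He should start with several hundred explants per half, use identical lighting and selection, and compare independent GFP-positive shoots per explant. Almost none on either would leave the question open.

Can he count on the swap? No. It is known to help that one cultivar's leaves under one selection regime, and for his grape it is simply the first thing to try. Even where it works, shoots are rare and most never elongate. He should add the comparison to his plan and book the freezing chamber according to confirmed plants.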